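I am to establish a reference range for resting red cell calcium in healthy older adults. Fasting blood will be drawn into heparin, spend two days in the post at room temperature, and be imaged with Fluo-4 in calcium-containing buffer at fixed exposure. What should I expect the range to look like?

There is a long wait here with active ingredients left together, and such mixtures use things up. A drug preincubated with crude cell membranes can stop inhibiting its target, possibly because other enzymes consume it first.

My tubes would be losing glucose and ATP. That probably weakens calcium extrusion, and warm cells can turn leaky in heparin or EDTA alike. I expect a range shifted upward, which could make a truly raised value look ordinary.

I'll request citrate-phosphate-dextrose-adenine (CPDA), shipped at 4°C. Fuel and sound membranes seem to count for more than normal plasma calcium or running pumps. Chelation hardly moves the fresh baseline, and either cold or CPDA can maintain it for three days. Since labs disagree, I'll first compare each pilot donor's fresh reading with readings at 24, 48 and 72 hours.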